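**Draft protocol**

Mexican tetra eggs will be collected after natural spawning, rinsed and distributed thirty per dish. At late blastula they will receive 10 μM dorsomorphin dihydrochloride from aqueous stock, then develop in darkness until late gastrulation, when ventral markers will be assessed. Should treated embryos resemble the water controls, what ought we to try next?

**Comments**

This protocol assumes passage through an unopened coat. If little passes, even a sensitive target stays unaffected. Thick fixed tissue sections similarly resist a DNA-cutting enzyme that digests thin ones, possibly because diffusion is hindered. Here the chorion could make BMP appear dispensable.

Zebrafish need dechorionating first, as this salt reportedly acts much more weakly otherwise, probably through reduced uptake. In tetras that remains a suspicion, so test it.

1. Dechorionate half a clutch before late blastula, piloting 0.5 mg/mL pronase and stopping when chorions first collapse.
2. Wash three times and hold both halves on thin agarose.
3. Divide each half between 10 μM drug and water.
4. Adopt dechorionation if it strengthens drug-induced dorsalization. Raise the concentration only if naked embryos also respond weakly.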